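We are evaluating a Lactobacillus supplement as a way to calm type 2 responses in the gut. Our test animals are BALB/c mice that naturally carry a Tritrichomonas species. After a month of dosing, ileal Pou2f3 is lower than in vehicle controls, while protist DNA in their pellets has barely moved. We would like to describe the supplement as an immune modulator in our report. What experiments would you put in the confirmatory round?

I would first test whether the supplement displaces the protist. Steady pellet DNA is compatible with a real loss from the cecum, and cecal numbers are what tuft transcripts tend to follow. Your supplement could lower Pou2f3 without acting on immunity at all.

Repeat the dosing with protist-free controls added. At sacrifice, pair each ileal sample with that animal's cecal contents and pellets. Prepare DNA from around 150 mg, beating with beads both before and after heating for five minutes at 95°C. Determine ribosomal DNA copies from an amplicon standard curve starting at 10⁷.

Next, regress Pou2f3 on log cecal copies, treatment and sex. Consider immune modulation if treated mice express less at the same burden. If they carry less and fit the vehicle line, report a response associated with reduced colonization.

Neither ileal qPCR nor cecal succinate is a safe replacement. The former is patchy, and the latter can persist while tuft markers fall. The relationship has only modest support, from C57BL/6J co-infections, so compare the cecal and pellet correlations in your strain.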